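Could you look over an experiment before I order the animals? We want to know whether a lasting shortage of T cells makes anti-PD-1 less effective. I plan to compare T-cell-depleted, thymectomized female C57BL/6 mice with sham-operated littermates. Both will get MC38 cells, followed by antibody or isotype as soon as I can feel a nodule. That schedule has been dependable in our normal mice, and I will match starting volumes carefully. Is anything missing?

Reconsider when you start treatment. Just-palpable MC38 can respond even in severely depleted mice, apparently because the surviving T cells suffice for a small tumor. Matching volumes would leave that problem intact.

First pilot anti-PD-1 alone against isotype in both hosts at several sizes, including 100–200 mm³. Laboratories disagree about whether tumors that large respond in normal mice. If one size separates your hosts, use it.

Otherwise, especially if advanced tumors resist treatment even in shams, give chemoradiotherapy first. It probably releases antigen and makes T-cell expansion limiting, so shams can benefit from blockade while severely depleted mice do not.

1. Inject 200 µg anti-Thy1.2 intraperitoneally and thymectomize a week later. After six weeks, confirm that blood T cells are below 20% of normal.
2. Implant 100,000 MC38 cells subcutaneously in the thigh.
3. At 100–150 mm³ (length × width²/2), randomize each host group to anti-PD-1 or isotype. This is day 0.
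4. That day, give every mouse 12 Gy locally, with the body shielded, and 4 mg/kg cisplatin intraperitoneally.
5. Give the assigned antibody at 10 mg/kg intraperitoneally on days 2, 5 and 8.
6. Measure three times weekly until your approved humane endpoint. Test host × treatment × time on log volume in a mixed model.

Evidence for this regimen is thin, so pilot it too. Shams should show temporary slowing from chemoradiotherapy and a clear further gain from anti-PD-1. Without that gain, the comparison is uninformative. If both hosts gain equally, try a harder setting, and report all settings.

For mechanism, sample separate mice on days 6, 9 and 12. Count PD-1-positive and PD-1-negative tumor CD8 cells separately, and obtain absolute CD44-positive, PD-1-positive CD8 counts from draining nodes. Your conclusions would concern blockade after chemoradiotherapy, in a model that only partly reflects immune aging.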